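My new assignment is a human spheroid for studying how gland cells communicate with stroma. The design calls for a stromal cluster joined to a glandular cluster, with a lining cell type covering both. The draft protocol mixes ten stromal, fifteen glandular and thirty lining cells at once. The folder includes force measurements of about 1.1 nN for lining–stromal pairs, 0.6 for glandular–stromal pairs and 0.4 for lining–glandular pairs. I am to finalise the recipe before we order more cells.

The lining cells hold stroma nearly twice as tightly as the glandular cells do, and they are also the most numerous. The contact I need is therefore competing with a stronger one for the same surface. Thirty lining cells might wrap the stroma by itself and strand the glandular cluster outside. With fewer, the same adhesions could give the right structure, because some stroma would stay bare long enough for glandular cells to attach.

Mouse embryo models can behave this way, with roughly five endoderm cells allowing trophoblast to attach and ten excluding it. The evidence is thin and experience varies among labs, so I have to test it here. Those numbers won't necessarily transfer.

First I'll confirm the ranking from contact angles in doublets left together for an hour. Single-cell forces scatter widely, and I want to see that lining–stromal pairs really give the largest angles.

If they do, the important experiment is to reduce the lining cells. I'll keep ten stromal and fifteen glandular cells and try four, eight, fifteen and thirty lining cells, with many wells for each because loading is random.

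Next I'll stain all three types on days 1 and 3. An incomplete patch on the stroma at the first time point is fine. A sealed stromal ball suggests too many lining cells. If these cells lose mobility early, as the mouse cells do, extra days won't undo it.

For every spheroid, I'll record whether gland touches stroma and whether the lining surrounds both or stroma alone. Scoring only for an intact lining could favour the worst recipe. Fragmented clusters get their own tally as a separate sorting problem.

Finally, I'll take the dose that retains the junction and still covers the pair by day 3. I'll retest if we change stromal number, use cells of another size or add the lining later.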